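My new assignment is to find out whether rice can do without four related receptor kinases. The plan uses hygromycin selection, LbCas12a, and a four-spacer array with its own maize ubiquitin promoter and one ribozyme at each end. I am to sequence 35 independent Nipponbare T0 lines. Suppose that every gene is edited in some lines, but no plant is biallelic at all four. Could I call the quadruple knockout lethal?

I would be arguing from absence, and trusting a tool to be efficient because its parts are capable. But a system that can perform every step may seldom complete them all, and an outcome that is rarely produced looks much like one that cannot survive.

My untested assumption is that Cas12a's own array processing, plus strong expression, will saturate editing. In stable rice lines, an array with only terminal ribozymes can edit poorly even from a dedicated promoter. Nobody knows why. I could end up declaring the kinases essential when I had simply failed to remove them.

So I couldn't claim lethality. Ribozymes around each guide can still matter, and near-complete editing comes from pairing them with a separate Pol II cassette. I'll keep the ubiquitin promoter and rebuild the same spacers as four tandem hammerhead-crRNA-HDV units. Since findings differ between labs, I'll compare both versions in at least 30 lines each, scoring every site as wild type, monoallelic, biallelic or chimeric. A living quadruple null would refute lethality. I'll pursue the idea only if biallelic triples become common while quadruples stay missing.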